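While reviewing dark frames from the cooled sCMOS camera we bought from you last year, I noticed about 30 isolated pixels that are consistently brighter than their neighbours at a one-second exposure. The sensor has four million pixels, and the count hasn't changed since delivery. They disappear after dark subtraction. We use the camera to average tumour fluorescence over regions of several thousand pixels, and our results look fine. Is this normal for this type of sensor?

Yes, that's normal. These are hot pixels, which have a higher dark current than their neighbours because of tiny imperfections in the silicon. Every sCMOS sensor has some, and 30 in four million is a very small number. A count that hasn't changed since delivery gives no reason to think the camera is deteriorating.

They won't affect your tumour measurements. Dark subtraction removes their extra signal, and the little additional noise they leave is negligible in an average over several thousand pixels. Most of your regions won't contain one at all.

Keep taking darks at the same exposure, readout mode and sensor temperature as your images, once the cooling has settled. Averaging 20 to 50 frames gives a master dark that adds very little noise, and it's worth refreshing every few months. If you ever measure maximum intensities or very small features, you can mask these pixels or replace them with the median of their neighbours.

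A few more may appear over the years or at longer exposures. Do contact us if the count jumps at unchanged settings or the camera stops holding its set temperature, but otherwise you can carry on as you are.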